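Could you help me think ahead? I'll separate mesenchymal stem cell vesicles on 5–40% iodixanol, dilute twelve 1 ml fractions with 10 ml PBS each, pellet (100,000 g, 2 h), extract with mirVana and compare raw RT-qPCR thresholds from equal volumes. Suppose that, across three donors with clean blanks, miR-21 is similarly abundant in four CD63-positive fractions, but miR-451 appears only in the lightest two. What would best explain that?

With raw thresholds, I would first ask whether the denser fractions simply reverse-transcribe or amplify poorly, perhaps because they contain more iodixanol. To make miR-451 vanish from a clearly detectable level, that inhibition would have to cost several cycles. Yet you dilute each fraction elevenfold, discard the supernatant and purify the RNA on a washed column, so very little iodixanol should reach the reaction. More tellingly, miR-21 is measured in the same extracts and stays level across all four. General inhibition or poor RNA recovery would pull it down as well, and there is no good reason for trace carryover to abolish one assay while sparing the other.

The clean blanks argue against background from the medium or reagents, and repetition across three donors makes chance dropout unlikely.

The best explanation is that your CD63-positive fractions contain populations with different RNA cargo: miR-451 is associated mainly with the lighter particles, whereas miR-21 is carried across the whole density range.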